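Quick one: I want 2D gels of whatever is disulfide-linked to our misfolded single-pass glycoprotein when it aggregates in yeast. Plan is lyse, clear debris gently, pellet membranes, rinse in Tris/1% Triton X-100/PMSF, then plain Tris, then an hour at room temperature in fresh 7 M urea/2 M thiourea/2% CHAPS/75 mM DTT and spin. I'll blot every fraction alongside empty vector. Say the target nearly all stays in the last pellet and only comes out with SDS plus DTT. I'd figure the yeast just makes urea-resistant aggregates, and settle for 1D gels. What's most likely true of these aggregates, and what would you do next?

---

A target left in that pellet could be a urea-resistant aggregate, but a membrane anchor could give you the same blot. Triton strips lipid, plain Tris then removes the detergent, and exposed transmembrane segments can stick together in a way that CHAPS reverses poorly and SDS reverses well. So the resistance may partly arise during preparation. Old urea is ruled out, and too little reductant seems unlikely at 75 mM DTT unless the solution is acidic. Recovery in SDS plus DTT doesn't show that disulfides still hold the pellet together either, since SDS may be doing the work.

So has the urea mix ever met the aggregates as the yeast made them? No, everything went through Triton first. Blaming the yeast assumes that the rinse only cleans. That may be fine for aggregates without membrane anchors, but yours tie many transmembrane segments together. Once stripped of lipid, they could merge into larger clumps that no longer dissolve. You would then abandon 2D gels over something the rinse did, and partners could stay trapped too.

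My best reading is that the original aggregates probably dissolve in your reducing urea mix, and that Triton made them resistant, though the mechanism is an inference.

Start again from fresh membranes, since rinsing Triton away is unlikely to undo the clumping. Skip the wash or use detergent-free buffer, then extract directly for an hour in the same urea/thiourea/CHAPS/DTT. Carry a Triton-rinsed aliquot alongside, and blot equal proportions of supernatant and pellet. If omitting Triton moves the target into the supernatant, run your 2D gels on that extract.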